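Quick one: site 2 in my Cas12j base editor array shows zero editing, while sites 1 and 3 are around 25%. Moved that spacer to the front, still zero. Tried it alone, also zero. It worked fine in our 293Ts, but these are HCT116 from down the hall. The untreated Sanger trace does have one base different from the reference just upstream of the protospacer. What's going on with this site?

That base change has most likely destroyed the PAM. Cas12j needs a short T-rich PAM immediately 5′ of the protospacer, and losing it would explain why the guide works in 293T but fails in HCT116, whether alone or in either array position. Sites 1 and 3 show that your editor and delivery are fine.

To check, align the untreated traces from both lines, reading the strand that matches your spacer, and see whether the change removes a required T within the three bases upstream. A clean single peak fits zero editing, whereas a heterozygous variant should leave one allele editable.

If the PAM is gone, these are your options in order:

1. Design two or three replacement spacers against the HCT116 sequence, keeping the target base in the editing window. Test them singly and put the best into the array.
2. If no PAM fits, use a Cas9 or Cas12a base editor for this site, with a relaxed-PAM variant if needed.
3. If you only need a knockout, choose another codon or splice site.

Should the variant fall outside the PAM, local chromatin becomes the better guess, and I'd test nearby guides in both lines. Since the cells are borrowed, get an STR profile before making clones, although a variant like this is unsurprising in mismatch repair deficient HCT116.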